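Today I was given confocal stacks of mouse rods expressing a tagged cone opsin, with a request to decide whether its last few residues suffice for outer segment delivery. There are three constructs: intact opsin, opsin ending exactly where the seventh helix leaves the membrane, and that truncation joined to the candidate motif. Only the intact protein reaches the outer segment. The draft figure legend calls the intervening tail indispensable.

Membrane helices are often held in position by basic residues just beyond their cytoplasmic ends. If this cut removed one, retention in the endoplasmic reticulum could be hiding a functional motif. I will check the junction, then restore any lost flanking lysine or arginine to both short constructs. Comparing the outer segment fraction across all four will show whether escape needs the residue and motif together, which intact opsin cannot reveal. The precedent is only one receptor, so I need that test. Meanwhile, I will change the legend to say that sufficiency is undetermined.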